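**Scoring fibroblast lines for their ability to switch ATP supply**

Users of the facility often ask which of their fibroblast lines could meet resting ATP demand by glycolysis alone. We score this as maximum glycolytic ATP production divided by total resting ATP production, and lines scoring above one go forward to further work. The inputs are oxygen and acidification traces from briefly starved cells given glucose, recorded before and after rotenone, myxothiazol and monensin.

1. Run glutamine-only and pyruvate-only wells for every line, treated exactly like the glucose wells. After these drugs, sugar-free cells can register roughly a sixth of the glucose capacity, enough to tip a borderline score. That estimate has little evidence behind it, so use your own measurement.

2. Subtract blanks, divide by each medium's buffering power, take one ATP per proton and normalize to protein. Record the glucose value G, each apparent sugar-free capacity B, and B/G. The respiratory correction cannot remove B, because respiration has stopped.

3. With resting production R, calculate G/R and (G − B)/R within each experiment. Leave R unchanged, because it was measured before the drugs.

4. Advance lines that exceed one both ways, and flag those whose scores straddle it. Neither score is definitive, since subtraction assumes that glucose wells carry the same background.

5. For flagged lines, compare lactate with acid over the same interval in glucose and glutamine wells. A surplus of acid near B in glucose supports the lower score, and agreement supports the higher. Skip pyruvate, which can form lactate without net acidification.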